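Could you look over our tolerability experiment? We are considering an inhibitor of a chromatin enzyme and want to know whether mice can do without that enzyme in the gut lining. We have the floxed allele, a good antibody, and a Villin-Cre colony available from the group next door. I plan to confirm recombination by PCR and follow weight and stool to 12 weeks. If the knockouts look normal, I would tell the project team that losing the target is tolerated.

Base that decision on a driver that staining shows deletes your allele completely. With Lsd1 in mouse intestinal epithelium, complete deletion by Villin-Cre JAX 021504 causes poor weight gain and usually diarrhea, whereas the constitutive Robine line can leave undeleted patches and give mice that look healthy. Whether the same happens with your enzyme isn't established, but a healthy, patchy knockout could only show that partial loss is tolerated.

First, get the stock number or allele of the neighbours' line, and consider JAX 021504 as a candidate alternative. Stain small intestine and colon from each cross beside Cre-negative littermates, searching along the tissue for crypts that retain the enzyme. Your PCR would be positive even if only some cells recombined.

Results differ between labs, so raise small cohorts with the neighbours' driver and a fully deleting one at the same time, each with littermate controls. Compare weight and stool from 2 to 12 weeks. A deficit with only one means that driver choice matters. Give the project team the verdict from the completely deleted animals.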